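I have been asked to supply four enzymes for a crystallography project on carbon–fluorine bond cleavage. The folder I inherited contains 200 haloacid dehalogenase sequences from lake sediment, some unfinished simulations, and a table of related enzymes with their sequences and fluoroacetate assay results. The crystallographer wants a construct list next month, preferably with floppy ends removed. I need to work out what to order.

The structures will only help if these proteins really defluorinate. I could finish the simulations and pick compact halide pockets, but that geometry overlaps between defluorinators and nondefluorinators. The groups do not occupy separate clades either. Even matching active sites can behave differently, because other residues, notably in the C-terminal tail, contribute. I will keep those floppy ends in both the analysis and the constructs, and I will not use their mobility as a score.

First I will gather confirmed positives and negatives, assaying representatives of different clusters if the table is sparse. I will build a structure-aware alignment with my candidates, discard invariant columns and one-hot encode the others.

Next comes a 1,000-tree random forest, with features per split, node size and splitting rule tuned by cross-validation. I will repeat stratified 80/20 splits and also withhold entire clusters, keeping mutants with parents so that near-copies cannot inflate performance. If neither the forest nor a nearest-homolog baseline predicts well, I will pick for diversity.

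Otherwise I will rank by full-length probability, using a model of the final 41 aligned positions only as a cross-check. Diverse candidates above about 0.8 get most slots, and those at 0.5 or below get low priority. Prospective evidence is slim, so I will still try a few.

For screening, I will wash expressing cells twice in HEPES, since phosphate above 100 µM interferes, and incubate them with 1 mM fluoroacetate for 24 hours at 37 °C. Parallel chloroacetate reactions will distinguish inactive protein from dechlorination-only enzymes. I will mix 200 µL of supernatant with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium and 7.8 M HCl, then read within 15 minutes against matrix-matched standards. An A480/A540 above 1.8 means over 100 µM fluoride, and below 1.2 is negative.

Finally, I will confirm purified hits by ion chromatography, retrain, and hand over four. Any other fluorinated substrate will need its own assay.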